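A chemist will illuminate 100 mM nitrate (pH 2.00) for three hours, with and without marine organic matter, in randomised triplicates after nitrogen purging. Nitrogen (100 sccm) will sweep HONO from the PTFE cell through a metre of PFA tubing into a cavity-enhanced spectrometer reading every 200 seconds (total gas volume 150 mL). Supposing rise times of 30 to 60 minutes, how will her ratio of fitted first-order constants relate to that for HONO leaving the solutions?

I first want to know how much delay the apparatus adds, because a shared lag does not cancel exactly in a ratio of rate constants and tends to pull it towards one. Sweeping 150 mL at 100 sccm takes about 1.5 minutes, and readings every 200 seconds give nine to eighteen points per rise time. Even if I crudely add the whole flushing time to rises of 30 and 60 minutes, a true ratio of 2.00 only becomes about 1.95.

Could HONO sticking to the walls add much more? It would have to be held for something like ten minutes or longer to matter. A metre of PFA has a small, inert surface that the gas crosses in seconds, so I expect far less retention, provided that water does not condense. Both solutions have the same pH and essentially the same water vapour pressure, so I see little reason for the walls to behave differently between them. Randomisation also keeps progressive wall conditioning from favouring either group.

The organic matter could change light absorption, HONO consumption or transfer across the liquid surface. Those effects alter the HONO actually leaving the solution, though, so they belong in the quantity she is comparing. They would matter only if she read the constants as pure photochemical formation constants.

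I expect her fitted ratio to match the ratio for HONO leaving the solutions closely, with at most a slight compression towards one, roughly a few per cent.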